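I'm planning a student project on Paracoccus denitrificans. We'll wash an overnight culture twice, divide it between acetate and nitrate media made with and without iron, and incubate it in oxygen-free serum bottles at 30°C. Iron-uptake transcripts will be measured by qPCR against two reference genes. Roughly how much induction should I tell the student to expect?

What makes this hard to predict is that iron has two jobs in your experiment. Its absence is the signal, but its presence keeps the cells' power supply running. Wherever a stimulus also undermines the means of answering it, a harsher stimulus may give a smaller answer.

Your bottles leave the cells reliant on nitrate respiration, with its many iron enzymes. I would therefore be prepared for very little growth and nearly flat transcripts, which your student might take to mean that the chosen genes aren't regulated by iron.

I can't give you a figure for Paracoccus, because my suspicion comes from Pseudomonas aeruginosa, and even there labs disagree. When that species respires nitrate, omission can almost halt growth with scarcely any rise in its starvation transcripts PrrF and pvdS, probably because the cells are too deprived to react. Adding calprotectin, a protein that binds Fe(II), to iron-replete medium can let it grow and induce both strongly. So the student shouldn't accept poor growth or low iron content as evidence of a response.

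Run a small trial first. Beside the omission bottles, put 0, 10 and 20 µM calprotectin into medium with 5 µM Fe(II) and 1 mM calcium, all inoculated from replete cells. Track zinc and manganese uptake genes too, as those metals will also be bound. Then build the project on the mildest treatment that raises the iron-uptake transcripts while viable counts are still climbing.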